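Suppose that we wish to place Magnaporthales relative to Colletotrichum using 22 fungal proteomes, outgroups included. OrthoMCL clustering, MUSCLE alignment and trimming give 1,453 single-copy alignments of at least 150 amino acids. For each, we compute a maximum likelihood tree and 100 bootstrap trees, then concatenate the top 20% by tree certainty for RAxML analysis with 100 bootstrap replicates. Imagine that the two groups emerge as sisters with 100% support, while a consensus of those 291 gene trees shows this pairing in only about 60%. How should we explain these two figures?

The two figures measure different things. The bootstrap asks how consistently the concatenated alignment favours a branch when its columns are resampled. With 291 genes of at least 150 residues, we have over 43,000 columns, and even a modest net preference will win in every replicate. The consensus asks how many genes recover that branch individually, and here about 175 do while about 116 do not.

We might wonder whether keeping only the top fifth by tree certainty has manufactured the result. That score rewards genes whose bootstrap trees agree with one another across the whole tree, whichever topology they favour. A gene that firmly places Magnaporthales elsewhere can score just as well as one that places it beside Colletotrichum. To create a false pairing, the filter would have to enrich for a shared misleading signal affecting this branch, and nothing given points to one. Its expected effect is to remove noisy genes and raise agreement, so the 60% describes our selected set and would probably be lower across all 1,453. An alignment this long can readily reach 100% support with or without filtering, so the selection does not explain the gap.

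Disagreement among genes is itself ordinary. A single protein carries few substitutions on a short, ancient branch, so its tree can be wrong there even when well resolved elsewhere. Incomplete lineage sorting can also give genes different histories, and occasional hidden paralogy may contribute. These percentages alone do not separate those causes. Still, no conflicting placement can exceed about 40%, and if the dissenting genes split between alternatives, each has considerably less.

The figures are therefore compatible. Magnaporthales and Colletotrichum are best supported as sisters among the sampled taxa, with 100% expressing the stability of the combined signal and 60% expressing agreement among individual genes. We report both.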